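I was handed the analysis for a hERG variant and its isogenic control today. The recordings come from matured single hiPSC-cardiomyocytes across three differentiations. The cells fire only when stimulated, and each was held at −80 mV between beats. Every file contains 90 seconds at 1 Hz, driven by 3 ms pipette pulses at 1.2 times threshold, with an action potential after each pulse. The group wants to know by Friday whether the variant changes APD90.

Before settling on the paced comparison, I should think about when it misleads. In cells that beat by themselves, altered hERG gating can change how far the voltage drifts late in diastole. The lines then launch their beats from different voltages, probably with different channels available. Stimulation gets in ahead of that drift and can conceal an APD difference.

These cells are silent between pulses and all start from −80 mV. There is no drift to interrupt and no spontaneous beat to analyse. Fast pacing can also weed out cells with long action potentials, but every cell here followed 1 Hz. The ordinary comparison is the right one, so I will proceed as follows.

1. I will fix APD90 at 1 Hz as the single primary endpoint and mask the genotype labels.
2. I will apply the same seal and stability criteria to both lines, logging any exclusions.
3. I will skip the first minute of each file, confirm that duration has settled, and average at least ten consecutive beats.
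4. I will measure APD90 from the steepest point of the upstroke to 90% repolarisation, taking care to avoid the stimulus artefact. APD20, APD50, amplitude and maximum upstroke velocity will be descriptive measures.
5. I will compare genotypes using one mean per cell, accounting for differentiation in the model, and plot the batches separately to see whether they agree.
6. I will report the difference in milliseconds with its confidence interval, together with the numbers of cells and differentiations.

Friday's summary will state that the estimate applies at 1 Hz from a diastolic voltage of −80 mV. The files I already have are suited to that question, and I see no reason to request another recording mode.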